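Cloning a pool of synthetic DNA is meant to give you each design in a colony of its own. You calculate how many colonies to pick from the pool's composition. Yet cloning can deplete many designs, for reasons still unresolved, and your calculation then proves far too hopeful.

Genome assembly is meant to return every gene. With short unpaired reads, however, repeated clusters of transfer RNA genes drop out whole, even at high coverage. In each case, planning fails if you assume that everything present is equally recoverable.

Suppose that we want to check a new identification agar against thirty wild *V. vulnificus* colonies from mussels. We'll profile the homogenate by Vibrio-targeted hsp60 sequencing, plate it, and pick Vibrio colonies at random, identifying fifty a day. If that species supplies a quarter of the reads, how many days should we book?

You may be reaching for 120 colonies and three days. But that carries a proportion across a step that can favour certain sequences. Our cells are like the original designs or the real genome, and our reads are the selective record. This time we are reasoning backwards from that record, and our target happens to be favoured.

*V. vulnificus* and *V. cholerae* tend to be overrepresented in these reads, perhaps partly because both chromosomes carry hsp60, and perhaps through primer affinity. The evidence is slim, but a quarter of reads could mean a tenth of cells. We'd finish with about twelve colonies of our thirty.

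So provisionally book six days, for 300 colonies, assuming that the species plate equally well. To refine that, extract and sequence an even mixture of counted cells, divide the mussel read shares by each species' read-to-cell ratio, and renormalise. Check the method on uneven mixtures, then schedule from the corrected share.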